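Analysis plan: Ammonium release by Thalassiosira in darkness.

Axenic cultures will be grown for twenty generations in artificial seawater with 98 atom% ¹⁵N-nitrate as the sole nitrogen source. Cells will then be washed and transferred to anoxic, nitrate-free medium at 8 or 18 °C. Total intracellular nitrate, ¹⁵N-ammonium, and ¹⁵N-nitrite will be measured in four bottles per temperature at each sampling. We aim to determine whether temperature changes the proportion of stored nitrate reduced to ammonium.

Yields will be calculated using the enrichment of the supplied nitrate. That choice would understate them if cells raised on ordinary nitrate had been briefly starved and reloaded, because leftover nitrate would dilute the label. These cultures, however, will have grown on the tracer alone for twenty generations. Anything stored in the inoculum will have been diluted about a millionfold, so the store will match the medium and needs no separate isotope determination.

For each product, we will divide the gain in excess ¹⁵N by 0.98 times the decline in total intracellular nitrate, expressing both per volume of culture. Uncertainty will be propagated from the replicate product and nitrate measurements. The temperature effect will be reported as the difference between ammonium yields, with a 95% confidence interval.

We will confirm that products accumulate while nitrate declines, and sum the ammonium and nitrite yields to obtain recovery. Any deficit beyond analytical error will be reported as nitrogen outside the measured pools, and followed up by testing for nitrate leakage and assimilation.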